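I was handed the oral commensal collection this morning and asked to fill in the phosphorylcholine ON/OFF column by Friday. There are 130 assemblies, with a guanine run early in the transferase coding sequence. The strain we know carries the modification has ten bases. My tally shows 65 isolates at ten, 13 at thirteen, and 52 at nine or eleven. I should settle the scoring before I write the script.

Normally I would mark everything in frame ON, but that assumes an altered protein still works. Thirteen bases means an extra glycine, which could leave this transferase inactive. The precedent is only one enzyme, so I can't justify OFF either. I'll leave those 13 cells blank, note "in frame, function unresolved", and report 50% to 60% predicted active. Then I'll request denaturing blots of several independent thirteen-base isolates beside active and frameshifted controls, with run length and acceptor presence confirmed. Those results will decide the blanks.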